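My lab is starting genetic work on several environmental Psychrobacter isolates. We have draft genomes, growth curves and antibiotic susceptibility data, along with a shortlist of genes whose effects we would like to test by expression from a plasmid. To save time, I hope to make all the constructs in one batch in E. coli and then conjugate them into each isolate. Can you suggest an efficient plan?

The standard shortcut is to put everything into a pBBR1 vector, which stakes the whole batch on a replicon your isolates may not support. Transferred DNA that cannot replicate is diluted away. Plain pBBR1MCS-2 does function in at least one Psychrobacter strain, but laboratories disagree about it, so decide isolate by isolate.

Make a shuttle with a native Psychrobacter replicon your starting point. You can request pPS-BR, or equip pBBR1MCS-2 with the origin, replication gene and associated promoter of a Psychrobacter plasmid, leaving its marker and mobilization functions intact. Search your genomes for similar replicons, which could be incompatible.

Spend your first round of matings on empty vectors. Give every isolate the shuttle and, separately, plain pBBR1MCS-2, and include a known permissive recipient to verify transfer. Tabulate transconjugants per recipient. Where only the shuttle establishes, replication is the likely limit. Where neither does despite working donors, examine selection, restriction and other replicons.

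For each successful pairing, retrieve intact plasmid from purified clones and measure how many colonies keep resistance after antibiotic-free growth matching your experiment's length. Then do the batch cloning in validated backbones.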